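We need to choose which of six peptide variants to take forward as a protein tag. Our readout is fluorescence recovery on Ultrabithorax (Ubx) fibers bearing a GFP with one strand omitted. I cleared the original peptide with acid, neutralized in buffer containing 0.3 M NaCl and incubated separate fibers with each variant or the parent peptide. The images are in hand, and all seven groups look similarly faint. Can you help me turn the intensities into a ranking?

A ranking needs sensors that can bind, and your faint parent control suggests these cannot. The probable cause is that acidic residues bordering the vacant site latched onto positive Ubx during neutralization. Even an excellent tag would then score poorly.

1. Treat fresh fibers with 100 mM glycine-HCl, pH 2.0, containing 1.25 M NaCl.
2. Refold through three washes of 100 mM sodium phosphate, pH 8.0, also containing 1.25 M NaCl. Maintaining 1.0–1.25 M across both stages is the essential change. Half-molar salt screens too weakly, while 1.5 M produces background that hides differences.
3. Give each peptide at 120 µM overnight at 25°C in that phosphate buffer with 0.5 M NaCl. Include buffer-only fibers.
4. Correct green fluorescence for diameter and blue dityrosine signal, then scale to untreated fibers.
5. Provided the parent clearly exceeds the blank, rank by (variant − blank) ÷ (parent − blank).

Use independent fibers as replicates, since repeated reuse is unproven. This score measures recovery at one concentration, so titrate the leading candidates before claiming tighter binding.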